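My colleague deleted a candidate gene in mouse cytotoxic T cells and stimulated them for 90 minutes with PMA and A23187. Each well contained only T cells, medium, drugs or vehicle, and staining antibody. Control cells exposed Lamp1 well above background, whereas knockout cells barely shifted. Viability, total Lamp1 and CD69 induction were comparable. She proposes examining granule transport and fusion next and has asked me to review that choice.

Her choice is sound. Failed integrin adhesion can imitate a secretion defect when Lamp1 is measured against targets, because the drugs do not replace the contact that drives the extra release. Her wells contained no targets, however, and the controls responded clearly. Lost target contact therefore cannot explain the difference, and normal CD69 shows that the cells sensed the drugs.

She should proceed with granule transport, docking and fusion assays. Labs report mixed responses to these drugs alone, so she should keep checking that controls clear background in each repeat.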